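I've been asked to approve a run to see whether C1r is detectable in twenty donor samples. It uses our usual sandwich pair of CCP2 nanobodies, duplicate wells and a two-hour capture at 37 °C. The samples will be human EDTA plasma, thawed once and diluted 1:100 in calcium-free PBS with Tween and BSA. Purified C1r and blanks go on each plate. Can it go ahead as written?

This protein normally lives inside a complex, which makes me pause, because a binder can overlook an abundant target when other subunits are in the way. In serum, this pair can give next to nothing at 1:100, probably because C1r's epitopes are covered within C1. That is the reason for putting 5 mM EDTA in serum diluent.

But C1 has to be assembled to hide anything, and assembly takes calcium. These samples will have had their calcium chelated in the collection tube, and nothing in the diluent puts it back. EDTA plasma is a material in which this pair detects C1r at this very dilution.

I see nothing to add, then. I'll dilute the plasma 1:100, load it with the planned standards and blanks, and run the plate as written.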